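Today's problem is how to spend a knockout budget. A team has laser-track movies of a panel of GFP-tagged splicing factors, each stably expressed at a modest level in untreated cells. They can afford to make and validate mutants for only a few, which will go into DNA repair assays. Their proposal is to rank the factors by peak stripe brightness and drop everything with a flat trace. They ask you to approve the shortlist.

Hold off, because that ranking mixes binding with availability. A factor occupied in splicing may have too few free molecules to make a stripe. Retest the flat candidates at higher expression and, separately, after an hour of vehicle, 50 micromolar DRB or 100 nanomolar spliceostatin A. Inhibiting transcription or splicing can release occupied protein. Keep candidates that all three interventions reveal. The evidence for this explanation is narrow, so check that the drugs speed photobleaching recovery. Those candidates deserve repair assays, although their normal accumulation remains unproven.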